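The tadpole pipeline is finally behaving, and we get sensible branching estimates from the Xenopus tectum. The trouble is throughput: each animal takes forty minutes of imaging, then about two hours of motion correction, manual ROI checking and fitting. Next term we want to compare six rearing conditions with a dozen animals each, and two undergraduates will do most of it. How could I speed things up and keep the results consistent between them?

I'd turn the processing into one overnight batch script with locked settings, and replace most manual ROI checking with a classifier, such as Suite2p's, trained on your curated animals. Have the students review only borderline cells and a one-page report of drift, cell count and fit. At fifteen minutes each, that cuts 144 hours to 18.

Validate it against your existing results first. Also truncate those recordings to 20 and 30 minutes, and shorten the imaging only if the estimates and their precision hold up.

For consistency, write down the exclusion rules, code the animals so that scoring is blind, and have both students score the same five recordings, then one in ten thereafter. Keeping fewer ROIs can lower branching estimates, so have the script average over random subsets of one common size, chosen where your existing estimates level off. Give each student six animals per condition, balanced across clutches and days, and stagger the rearing so stages match.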